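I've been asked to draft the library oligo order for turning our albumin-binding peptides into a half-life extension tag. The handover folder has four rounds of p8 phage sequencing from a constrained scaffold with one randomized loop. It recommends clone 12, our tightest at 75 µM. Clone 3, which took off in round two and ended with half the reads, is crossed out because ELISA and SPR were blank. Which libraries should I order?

First I need to put clone 3 back beside clone 12. Avidity can enrich binding that neither assay detects, and the weaker starter might improve further. It could still be a fast grower, so I'll test competition with peptide 12 and order single-position NNK variants at every non-cysteine residue, panning them for two rounds with and without albumin. Identical recovery and preferences would make me drop it. Otherwise, I need separate libraries fully randomizing each untouched loop, with the original loop fixed. Those stay on p8, since moving to p3 before affinity improves could lose them.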